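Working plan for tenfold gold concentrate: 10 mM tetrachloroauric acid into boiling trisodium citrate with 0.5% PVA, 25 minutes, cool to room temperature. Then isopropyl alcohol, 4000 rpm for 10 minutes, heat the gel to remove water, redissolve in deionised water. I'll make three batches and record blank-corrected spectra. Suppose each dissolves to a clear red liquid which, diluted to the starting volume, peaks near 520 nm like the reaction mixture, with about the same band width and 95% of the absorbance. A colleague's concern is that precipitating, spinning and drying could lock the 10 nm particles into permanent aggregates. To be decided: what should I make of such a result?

Suppose I declared the particles unchanged and later found aggregates. What could my spectra have missed? The concern is reasonable, since alcohol collapses the polymer, spinning packs the particles together and drying removes the water between them. With citrate alone, I would expect trouble. Here, though, PVA coats the gold and precipitates with it, providing a matrix that keeps the cores apart.

For the concern to hold, a substantial share of the particles would have to be stuck together invisibly. Gold cores that touch or nearly touch couple strongly, broadening the band, adding absorbance around 600 to 700 nm and turning the liquid purple. Large lumps would settle and reduce the absorbance. An unchanged peak and width with 95% recovery leave room for only a few percent of such material, and ordinary transfer losses could explain that shortfall.

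The real blind spot is a cluster held together by PVA, with the cores too far apart to couple. Heating can crystallise PVA and make it harder to dissolve, so this is possible. But substantial insolubility should leave haze, red gel fragments or missing absorbance, and I have a clear liquid with nearly full recovery. Small polymer-linked groups are not strictly excluded, but nothing points to them, and their gold cores would still be the original size. Likewise, any loose association that disappears on dilution would not be permanent.

I would take the result at face value: the particles survive precipitation and drying and redisperse without appreciable permanent aggregation, with about 95% recovery. At one tenth of the starting volume, that is about a 9.5-fold concentrate. I would go ahead with the procedure, adding a light-scattering comparison with the reaction mixture only if the application depends on hydrodynamic size.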